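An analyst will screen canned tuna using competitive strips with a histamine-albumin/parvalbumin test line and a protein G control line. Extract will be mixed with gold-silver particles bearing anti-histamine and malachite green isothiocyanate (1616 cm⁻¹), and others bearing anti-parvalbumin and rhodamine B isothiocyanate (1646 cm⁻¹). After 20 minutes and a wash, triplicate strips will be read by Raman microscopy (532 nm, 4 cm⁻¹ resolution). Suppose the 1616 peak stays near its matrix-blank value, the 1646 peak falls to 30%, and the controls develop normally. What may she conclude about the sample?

Because the strips are competitive, analyte in the extract occupies its antibody and keeps those particles off the test line. A falling peak therefore indicates the analyte. Here 1616 cm⁻¹ reports on histamine and 1646 cm⁻¹ on parvalbumin, so only the parvalbumin channel is inhibited, by about 70%.

With both reporters on one line, I would consider whether their signals could be confused. The peaks are 30 cm⁻¹ apart, against 4 cm⁻¹ resolution and band widths of roughly 10–20 cm⁻¹, so they should be distinguishable, with modest overlap in the tails. Rhodamine is strongly enhanced at 532 nm, but each peak is compared with its own blank value, which accounts for unequal brightness. Cross-talk would have to be very large to create a 70% fall in one peak or hide a comparable fall in the other, and that is unlikely at this separation.

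Salt or oil from the can might also reduce flow or particle capture. However, a general failure should lower both peaks and probably weaken the control. The steady 1616 signal on the very same line, the normal controls and the use of a matrix blank all argue against it. Canning can reduce antibody recognition of parvalbumin, but that would tend to hide the protein, so it limits quantification without undermining a positive result.

She may conclude that the sample screens positive for parvalbumin, with histamine not detected at the assay's detection limit. The 30% signal is not itself a concentration, which would require a matrix-matched calibration. Histamine survives canning, so its negative result is meaningful, and it supports compliance provided the detection limit, corrected for extraction and dilution, lies below the applicable limit. The sample should be treated as containing fish allergen, with no evidence of elevated histamine in the portion tested.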